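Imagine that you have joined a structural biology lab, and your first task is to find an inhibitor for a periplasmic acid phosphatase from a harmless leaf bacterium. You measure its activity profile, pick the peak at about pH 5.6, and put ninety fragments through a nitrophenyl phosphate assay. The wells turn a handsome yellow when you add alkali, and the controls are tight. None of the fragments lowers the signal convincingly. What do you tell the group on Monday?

The pH at which an enzyme runs fastest need not be the pH at which it is most easily inhibited. For these phosphatases, a ligand can even speed up the reaction in acid and slow it at pH 8. So you tell the group that the screen is half finished.

Before you buy more fragments or change anything else, run all ninety at pH 8 in a phosphate-free buffer, beside a repeat at pH 5.6. Fragments often bind weakly, so try 1 mM as well as 100 µM where they dissolve. Will the enzyme be sluggish? Probably, so give it longer or use more, and verify linearity. Stop both sets with sodium hydroxide, subtract the blanks, and divide each rate by its own buffer's vehicle rate.

You now have two answers for each fragment at each dose. Please do not average them. If either shows reproducible inhibition beyond the control scatter, keep the fragment and do your kinetics at that pH.

We have little evidence on how common reversal is, and protonation changes are only a possible explanation. That is why you test each candidate yourself.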